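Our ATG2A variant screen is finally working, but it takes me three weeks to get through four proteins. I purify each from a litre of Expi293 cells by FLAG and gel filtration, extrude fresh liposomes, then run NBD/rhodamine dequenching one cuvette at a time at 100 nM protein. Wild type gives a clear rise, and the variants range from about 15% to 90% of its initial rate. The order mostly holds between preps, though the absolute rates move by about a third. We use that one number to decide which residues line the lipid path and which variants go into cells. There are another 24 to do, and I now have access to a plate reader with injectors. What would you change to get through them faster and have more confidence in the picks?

I'd shrink the preps, move to plates and pick variants on activity relative to wild type, since your ranking is steadier than your absolute rates.

1. Purify eight variants plus wild type in parallel from 50 to 100 mL each, using FLAG alone. A 100 µL well at 100 nM needs only about 2 µg. First check that this reproduces the ranking of your existing variants, and quantify full-length protein on a gel.
2. Use one liposome batch per round, kept dark at 4°C for up to a few days. Inject liposomes into protein in black nonbinding plates, reading at about 460/535 nm in groups small enough to catch the initial slope. Finish with detergent for normalisation.
3. Run 50, 100 and 200 nM in triplicate, with wild type, a weak variant, buffer and mock eluate on every plate. Compare the slopes of rate against concentration, and include wells without acceptors.
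4. Repeat the best six or so from independent, gel-filtered preps, treating differences under about 30% as unresolved.

A low rate alone doesn't place a residue in the lipid path, because poor folding or tethering gives the same result. Check the shortlist by thermal melt, liposome flotation and a tethering assay, since a variant may bind one membrane yet fail to capture a second. For tethering, measure capture of fluorescent liposomes by membrane-coated beads, using the same lipids and a no-protein control, and titrate the protein so that saturation can't hide a defect. Take variants that pass these but transfer poorly into cells, along with one near-normal control.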